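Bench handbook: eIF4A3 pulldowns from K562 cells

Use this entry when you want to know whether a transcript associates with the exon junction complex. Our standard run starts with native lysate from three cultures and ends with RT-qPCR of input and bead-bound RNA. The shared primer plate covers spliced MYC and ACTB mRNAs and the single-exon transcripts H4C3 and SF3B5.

RNA reaches the beads through both nonspecific sticking and real binding. Single-exon mRNAs can arrive either way, since eIF4A3 and Casc3 bind this class weakly.

1. Run a matched IgG pulldown from each lysate to measure sticking.
2. Divide each amplicon's eIF4A3 percent input by its IgG value, because a single-exon denominator can understate enrichment.
3. Score H4C3 and SF3B5 as comparison transcripts, since either might be bound.
4. Validate negatives yourself, because labs' results differ and some references introduce little bias. Require IgG-like recovery that holds steady after eIF4A3 knockdown.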